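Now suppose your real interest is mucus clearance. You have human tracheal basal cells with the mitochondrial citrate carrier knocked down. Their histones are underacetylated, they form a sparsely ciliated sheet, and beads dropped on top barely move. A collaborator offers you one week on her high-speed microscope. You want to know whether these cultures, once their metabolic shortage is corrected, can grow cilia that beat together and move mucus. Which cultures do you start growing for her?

Give the cells SLC13A5, an uptake transporter they nearly lack, and feed them citrate. Confirm that citrate gets in, keep a transporter-only control, and count ciliated cells before you travel. Expect partial recovery.

Many of you would have picked ACSS2 and acetate. Your acetyl-CoA reading would rise, but you would probably bring her even fewer cilia, and wrongly decide that clearance cannot be repaired. Acetate may feed a different pool, or the extra enzyme may do harm. We aren't sure which, so test any substitute by the cells it produces.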